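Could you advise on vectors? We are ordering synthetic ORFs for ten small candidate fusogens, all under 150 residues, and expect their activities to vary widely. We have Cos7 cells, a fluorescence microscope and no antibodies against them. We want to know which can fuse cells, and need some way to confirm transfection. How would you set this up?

You need a tracking aid in an assay where some true signals may be barely visible. Building that aid into the test construct can change what you detect, and marginal activities have the least to spare.

The tempting choice is IRES-GFP, because it leaves the protein unchanged. Yet it can make a weak fusogen appear inactive while the cells glow, for reasons nobody has established. You could discard real members of your set.

Order each ORF untagged and alone on its transcript, all in one backbone, and decide activity from those. Transfect GFP separately in parallel wells, or, if you co-transfect it, confirm that weak positives still fuse. Run empty vector and a known fusogen, and identify syncytia with nuclear and F-actin stains. Leave tagged versions until afterwards, and compare each with its own unmodified counterpart.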